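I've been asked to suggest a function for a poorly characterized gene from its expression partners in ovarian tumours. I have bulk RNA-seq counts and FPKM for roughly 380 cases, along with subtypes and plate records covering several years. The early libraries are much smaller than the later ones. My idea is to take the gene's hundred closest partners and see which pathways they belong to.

Ranking on FPKM could hand me a convincing pathway built from false partners, with real ones missing. Counts often aren't proportional to library size, and scaling leaves gene-level trends that PCA needn't reveal.

So I'll run RUV-III on log counts. My pseudo-replicates will be same-subtype averages from different plates, each covering at least two or three tumours. I need control genes that show unwanted variation with little biology, and a factor count that weakens library-size dependence while sparing known biology. Only partners ranked after that correction go into the pathway search.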